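A marine chemist might reasonably expect two pooled seawater extracts to show all the surfactant found in each. Yet the negatively charged surfactants conceal the positively charged ones, probably by pairing with them so that the measuring dye cannot bind. A molecule can thus be present but unavailable to a test because of its neighbours.

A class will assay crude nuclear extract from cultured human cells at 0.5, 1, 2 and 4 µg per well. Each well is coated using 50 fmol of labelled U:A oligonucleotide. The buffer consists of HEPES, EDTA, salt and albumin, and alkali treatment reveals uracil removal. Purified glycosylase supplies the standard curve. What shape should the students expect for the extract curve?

This too is a mixture whose components can keep reaction partners apart, judged against a standard free of them. Match the parts:

- The dye corresponds to the glycosylase, which needs access.
- The positive surfactant corresponds to the small supply of oligonucleotide.
- The negative surfactant corresponds to other nuclear proteins, which probably occupy that DNA.

Expect apparent activity that starts low and sinks as extract exceeds roughly 0.5 µg, so the retained label stays high. Students could mistake a healthy preparation for a dead one.

The chemist can keep the extracts apart, but here enzyme and interferent arrive together. The remedy is therefore competitor DNA. Make up the buffer for every well, including standards, with 1 µg/ml herring sperm DNA. Calculated activity then rises in proportion to cultured-cell extract up to about 4 µg. Have students verify that proportionality before reporting activity per microgram.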